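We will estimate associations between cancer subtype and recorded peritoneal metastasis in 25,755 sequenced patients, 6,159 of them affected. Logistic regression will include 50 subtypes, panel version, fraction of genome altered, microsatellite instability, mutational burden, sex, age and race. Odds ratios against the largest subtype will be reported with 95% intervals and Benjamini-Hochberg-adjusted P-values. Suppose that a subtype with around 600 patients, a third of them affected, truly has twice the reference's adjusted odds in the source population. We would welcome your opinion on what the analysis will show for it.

The analysis should return an adjusted odds ratio near 2, with a 95% interval of roughly 1.6 to 2.5, and it should comfortably remain significant after Benjamini-Hochberg adjustment.

The subtype contributes about 200 affected and 400 unaffected patients. Assuming the reference contains a few thousand patients, the standard error of the log odds ratio will be roughly 0.10, perhaps slightly more after covariate adjustment. The true log odds ratio of 0.69 is therefore six to seven standard errors from zero, far beyond what correction for 49 comparisons requires.

The number of terms might suggest overfitting, but that becomes important when events are scarce relative to parameters. Here, 6,159 events support roughly 60 parameters, or about 100 events each, so any inflation of the coefficient will be negligible beside its sampling error. Very rare subtypes may have unstable estimates of their own, but these will not materially disturb this comparison. The model is adequate to show that this subtype has about twice the reference's adjusted odds of recorded peritoneal metastasis.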